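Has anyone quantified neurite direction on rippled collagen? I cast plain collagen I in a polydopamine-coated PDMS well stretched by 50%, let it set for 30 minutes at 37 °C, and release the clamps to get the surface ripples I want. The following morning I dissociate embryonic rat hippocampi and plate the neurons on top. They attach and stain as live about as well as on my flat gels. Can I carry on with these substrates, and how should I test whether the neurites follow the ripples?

You can carry on, and a standard comparison with your flat gels will answer the question.

Releasing a mould after setting is a hazard for neurons that are embedded in the collagen at that moment. They can look viable for hours and yet mostly die by day 3, probably because the solid network transmits the compression to them. For those cultures, the remedy is to release at about five minutes, while the gel is partly fluid. You plate your neurons the morning after release, so they never experience that compression. Keep your timing, since it produces the ripples you want.

I would proceed as follows.

1. Make rippled and flat gels from the same collagen batch, and plate both from one cell suspension. Keep the density low enough to distinguish individual neurites.

2. Grow the cultures for your usual period, for example three to five days, with identical feeding and your normal health checks.

3. Fix the cultures and stain for a neurite marker such as beta-III tubulin. Keep the gels wet, because drying distorts their surface.

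4. Choose fields without looking at the neurites. Collect short confocal stacks covering crests and troughs, with a reflectance channel to show the collagen.

5. Determine the local ripple direction in each field. For flat gels, use the equivalent axis of the well.

6. Split the traced neurites into equal lengths and measure each piece's angle θ from that direction. Calculate the mean of cos(2θ). A value of one means perfectly parallel growth, zero means no net preference, and minus one means growth straight across the ripples.

7. Obtain one value per gel, and compare the two substrates across independent dissections.

Consistently higher, positive values on the rippled gels would support guidance along the ripples. Describe this as an effect of the rippled substrate as a whole, because compression changes the fibril arrangement as well as the surface shape.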